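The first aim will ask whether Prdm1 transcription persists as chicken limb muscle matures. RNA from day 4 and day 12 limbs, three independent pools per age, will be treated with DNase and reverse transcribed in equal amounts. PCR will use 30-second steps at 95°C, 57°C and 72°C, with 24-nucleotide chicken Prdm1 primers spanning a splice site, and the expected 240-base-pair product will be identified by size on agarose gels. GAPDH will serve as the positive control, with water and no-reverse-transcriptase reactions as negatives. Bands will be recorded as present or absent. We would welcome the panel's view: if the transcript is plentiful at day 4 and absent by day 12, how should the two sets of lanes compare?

The RNA begins in a mixture of limb tissues, so a band reports Prdm1 anywhere in the sampled material. Skin, developing feathers or blood cells could supply transcript even if muscle had switched it off. This would limit the attribution of a day 12 band to muscle, but it cannot produce one if the transcript is absent from the limb, as supposed here.

During extraction and reverse transcription, message could be degraded or left uncopied, particularly from tougher day 12 tissue. Losses large enough to erase a plentiful transcript should also noticeably weaken GAPDH, and they could not create a band. Genomic DNA is removed by DNase, disfavoured by the splice-spanning design and revealed by the reactions lacking reverse transcriptase. At amplification, 30 seconds is ample to copy 240 base pairs, and 57°C is reasonable for primers of this length.

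At the gel, identity rests on size, so an unrelated product could be mistaken for Prdm1. That would require both 24-nucleotide primers to bind another cDNA, facing each other, well enough to amplify efficiently, and at a spacing within roughly 20 base pairs of the intended one. Mispriming does occur, but it usually gives primer dimers, smears or bands of other sizes. A convincing impostor at 240 base pairs is unlikely, and sequencing one product would confirm identity cheaply.

Under the stated premise, all three day 4 pools should show a clear 240-base-pair band, and all three day 12 pools should lack it. GAPDH should appear at both ages, with the water and no-reverse-transcriptase lanes blank. Scoring presence or absence is adequate for that contrast. A persistent day 12 band would indicate that transcript remains somewhere in the limb, and assigning it to muscle would then require localisation.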